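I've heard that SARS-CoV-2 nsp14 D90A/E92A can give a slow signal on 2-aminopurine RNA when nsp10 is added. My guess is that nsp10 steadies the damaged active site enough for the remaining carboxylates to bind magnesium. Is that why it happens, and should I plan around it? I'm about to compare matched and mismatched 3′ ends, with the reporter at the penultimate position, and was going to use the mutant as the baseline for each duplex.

Yes, plan around it, but don't build on that mechanism. In at least one preparation, the mutant mixture lags and then rises much more slowly than wild type, while either subunit alone does little or nothing. Residual catalysis is the likely explanation, though your magnesium idea is conjecture. A trace of wild-type nsp14 would also need nsp10 and give the same pattern. Other laboratories detect no activity by FRET or gels, even with ample enzyme, and nobody knows why the results differ.

Test your own material on both duplexes as follows.

1. Purify nsp10 and each nsp14 separately.
2. Make the assay buffer with 25 mM HEPES pH 7.5, 2 mM MgCl2, 1 mM TCEP, 10 mM KCl and 50 mM NaCl.
3. Choose one nsp14 concentration within 0.01–0.1 µM and use ten times as much nsp10. Prepare a no-enzyme blank, every subunit alone, and both complexes, giving the pairs 5 minutes together on ice.
4. Add about 10 µM duplex and follow the reaction at 30°C, exciting at 310 nm and detecting at 380 nm. Continue long after wild type flattens, and verify that the blank holds steady.
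5. If a single subunit rises about as much as the mutant complex, suspect RNase and repurify that stock.
6. If the rise takes both proteins, report it as nsp10-dependent. Before attributing it to the mutant, repeat with a new batch made on equipment with no history of wild type. A gel can confirm cleavage, but cannot tell you which nsp14 caused it.
7. If the mutant complex follows the blank, report activity as not detected on that duplex under those conditions, with a limit from a wild-type dilution series.

Subtracting an active mutant could remove different amounts of real signal from the two substrates and skew their ratio. Give each duplex its own enzyme-free baseline, and calculate mismatch preference from those corrected rates.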